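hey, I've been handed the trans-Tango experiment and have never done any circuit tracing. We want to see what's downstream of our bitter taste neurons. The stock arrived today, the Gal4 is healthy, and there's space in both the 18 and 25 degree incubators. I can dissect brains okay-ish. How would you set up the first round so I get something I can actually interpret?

I'd run a small pilot at 18°C, where trans-Tango generally works best, with two ages and a no-Gal4 control. Allow about six to seven weeks from crossing.

1. Check the genotype. You need both trans-Tango and its reporters, usually UAS-myrGFP and QUAS-mtdTomato-3xHA. Your bitter neurons will be green and their candidate partners red. Expand the stock and keep a backup.

2. Cross about 10 trans-Tango virgins to 5 Gal4 males, in two or three vials. Let them lay at 25°C for two days, flip the parents, and move the eggs to 18°C.

3. Cross the same stock to w1118 in parallel, because some red labelling appears without a driver. If available, Orco-Gal4 is a good positive control and should label antennal lobe projection and local neurons.

4. Age the progeny at 18°C and dissect at about 10 and 21 days, since both signal and background grow with age. Aim for 10 brains per group. Keep the sexes separate, as the reporters are usually on the X and labelling can differ.

5. Practise dissecting while you wait. Bitter axons end in the subesophageal zone (SEZ), which tears easily when you pull off the proboscis.

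6. Fix for 20 to 30 minutes in 4% formaldehyde and block in 5% serum in PBS with 0.3% Triton. Stain with chicken anti-GFP (1:1000), rabbit anti-DsRed (1:500) and nc82 (1:30) for two nights at 4°C, then secondaries for two more, washing well after each.

7. Image whole brains at 20x and the SEZ at 40x, with identical settings for controls.

First confirm that the green pattern matches your driver. Then look for red SEZ neurons and ascending tracts that recur across flies and are absent from controls. If labelling is weak, age another week, and if it's too dense, use younger flies. Treat the hits as candidates, and check your favourites against FlyWire.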